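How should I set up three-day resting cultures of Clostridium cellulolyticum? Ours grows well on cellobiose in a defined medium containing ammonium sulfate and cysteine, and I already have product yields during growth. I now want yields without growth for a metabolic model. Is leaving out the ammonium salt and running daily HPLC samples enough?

First check whether fermentation itself needs what you are removing. In Clostridium thermocellum, nitrogen omission stops growth, but fermentation also gives out after roughly a day, with about half the sugar unused. Ammonium may activate some of its glycolytic enzymes. If your species behaves similarly, your model would underestimate what resting cells can do.

Pilot a sulfur-limited version beside your nitrogen-free one. Supply the same nitrogen as ammonium chloride, omit sodium sulfate, and exchange bulk magnesium sulfate for the chloride. Use 0.01 g/L cysteine, add no sulfide, and exclude oxygen carefully. These conditions come from limited work on C. thermocellum and may not transfer.

Inoculate washed cells at OD600 0.6 to 0.7 at your normal temperature, with complete-medium and sugar-free controls. Allow for about one doubling, and count from the plateau. Choose a condition in which products keep accumulating beyond 24 hours at steady OD.

Measure glucose, lactate, acetate and ethanol along with cellobiose. Your yield denominator is moles of cellobiose consumed minus half the moles of glucose released. Give the model separate rates for each interval.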